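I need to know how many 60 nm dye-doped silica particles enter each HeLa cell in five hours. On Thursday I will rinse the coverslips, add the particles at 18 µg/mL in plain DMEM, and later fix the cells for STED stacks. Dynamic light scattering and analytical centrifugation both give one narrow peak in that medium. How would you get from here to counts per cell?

The usual approach is to trust those peaks, but they describe only the suspension. Without serum, silica can still form micrometre-sized agglomerates on membranes. These saturate STED detectors and give watershed segmentation no minima to split, while reducing excitation hides single particles.

On Thursday, dilute your stock freshly into DMEM with 10% fetal bovine serum instead. Expose, wash twice, fix, and image one pilot coverslip. If it shows discrete spots without large surface clumps, segment and count the rest. Otherwise, lower the dose. Report the result as objects taken up with serum present.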